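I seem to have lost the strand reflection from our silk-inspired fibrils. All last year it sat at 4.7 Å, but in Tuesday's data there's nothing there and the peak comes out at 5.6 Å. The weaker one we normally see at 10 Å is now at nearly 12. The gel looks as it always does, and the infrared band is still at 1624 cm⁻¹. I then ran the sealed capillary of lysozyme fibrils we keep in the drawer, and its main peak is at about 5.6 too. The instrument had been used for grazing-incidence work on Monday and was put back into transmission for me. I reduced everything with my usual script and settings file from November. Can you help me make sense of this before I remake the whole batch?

Don't remake the batch. Your November settings almost certainly no longer match the detector position. Both peaks and the lysozyme standard have shifted by the same factor, about 1.19, while the infrared still shows β-sheet.

The detector is probably about 16 to 17% closer than your file says. Run silver behenate (first ring at 58.4 Å) before anything moves, refit the distance and beam center, check the mask, and reprocess Tuesday's images. If the distance proves unchanged, check the wavelength and pixel size or binning.

If the setup has already moved, ask for Tuesday's calibration, or adjust the distance until that lysozyme ring sits at its usual 4.7 Å. Your 10 Å peak should return too, though quote precise spacings only after a proper calibration. From now on, record a calibrant every session.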